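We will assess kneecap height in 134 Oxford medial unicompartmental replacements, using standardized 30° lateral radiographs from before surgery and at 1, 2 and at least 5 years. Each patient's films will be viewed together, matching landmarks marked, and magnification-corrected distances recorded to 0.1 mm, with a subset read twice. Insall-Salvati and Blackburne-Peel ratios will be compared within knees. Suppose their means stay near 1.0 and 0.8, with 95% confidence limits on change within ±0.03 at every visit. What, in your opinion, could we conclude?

The main concern is landmark placement, since tendon attachments can be indistinct and osteophyte removal can alter the patellar outline. However, viewing each patient's films together allows matching points to be chosen, and a reader's consistent preferences cancel within knees. Random error is already reflected in the confidence limits. To conceal a meaningful change of 0.1, systematic error would have to amount to roughly 3 to 4 mm and oppose the true change in both ratios, which use different landmarks. That is unlikely.

The implant could also alter the tibial reference line for Blackburne-Peel. The lateral plateau is preserved, however, and Insall-Salvati does not depend on the joint line, so their agreement is reassuring.

The reasonable conclusion is that mean patellar height remains essentially unchanged for at least five years after this operation. Limits of ±0.03 correspond to roughly 1 to 1.5 mm, excluding clinically important average tendon shortening or lowering of the patella relative to the joint line. Stable means do not exclude changes in a few individual knees, so the number crossing a patella baja threshold is also worth reporting.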